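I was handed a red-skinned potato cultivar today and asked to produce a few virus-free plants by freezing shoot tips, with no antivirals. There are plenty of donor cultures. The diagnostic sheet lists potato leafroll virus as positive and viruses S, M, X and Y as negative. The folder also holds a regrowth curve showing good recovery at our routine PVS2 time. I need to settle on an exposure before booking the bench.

I should use the routine exposure. Stretching PVS2 until only 3–5% of frozen tips regrow is worth considering for stubborn viruses such as S, which probably persist in cells close to the meristem that ordinary treatment preserves. This cultivar carries only leafroll, which is confined to phloem. The meristem cells that survive freezing include no developed phloem, so normal conditions can clear it, and sacrificing most of my shoots is unnecessary. I'll run a standard batch, test the regenerants by RT-qPCR and recheck the negatives after greenhouse growth.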